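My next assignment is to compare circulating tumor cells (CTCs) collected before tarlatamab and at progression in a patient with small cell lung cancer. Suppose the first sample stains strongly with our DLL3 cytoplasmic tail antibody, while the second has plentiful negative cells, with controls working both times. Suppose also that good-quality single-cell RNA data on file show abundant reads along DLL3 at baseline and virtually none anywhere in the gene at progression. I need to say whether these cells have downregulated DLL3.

I would hesitate if the negative tail stain were my only evidence. That antibody reports one intracellular epitope, tarlatamab binds outside the cell, and a tumor can respond despite many tail-negative CTCs. The concern in such cases is that the cells still make DLL3 in a form the antibody misses.

Here the RNA answers that concern. Cells making DLL3 with a different tail would still need transcripts encoding the rest of it, and reads have all but vanished across the whole gene. The stain and the RNA agree, so I can do the ordinary analysis.

First, I'll apply one counting rule to both sets of images. A CTC lacks leukocyte markers and shows DLL3, epithelial markers or both. Requiring epithelial staining could discard many of the positive baseline cells and understate the fall.

Second, I'll set the positivity threshold from each run's controls in the same way, and divide DLL3-positive CTCs by total CTCs at each time point. I'll give the counts beside the fractions so that readers can see how much material supports each one.

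Third, I'll summarize normalized DLL3 expression in the tumor cells from the existing RNA data, using the same quality filters for both draws. I'll include sequencing depth and housekeeping genes as I would for any expression comparison.

Fourth, I'll show the staining and RNA results together, since their agreement carries the conclusion. An extracellular stain is unnecessary for this question, and there is virtually no transcript whose tail I could sequence.

Finally, I'll confine the statement to the cells we sampled. DLL3 varies within tumors, so these draws do not describe every deposit.

On those supposed results, I will report that the CTCs sampled at progression have downregulated DLL3, and finish the analysis with the assay we already use.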